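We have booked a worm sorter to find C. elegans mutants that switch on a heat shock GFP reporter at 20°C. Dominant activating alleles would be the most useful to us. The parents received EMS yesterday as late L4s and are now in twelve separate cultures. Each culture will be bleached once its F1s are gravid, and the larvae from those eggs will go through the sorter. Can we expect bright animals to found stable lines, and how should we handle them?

EMS lesions turn into permanent mutations only after a variable number of cell divisions. When parents are treated late, an F1 can therefore show a dominant phenotype while its germ cells lack the mutation. If you were sorting F1s, I would advise starting again with parents at about L2.

Your sorter will see F2s. The mutations they inherit have already passed through the F1 germline, so your L4 treatment is appropriate, even for dominant alleles. Keep the booking.

Set the gate with untreated reporter worms of the same age, and avoid warming or crowding the cultures, since stress can raise the signal. Run the twelve cultures separately and put each bright animal on its own plate. Recheck fluorescence in the F3, then single bright descendants until a line gives uniformly bright broods. Count one line per culture as independent unless sequencing distinguishes them.

You will recover recessive alleles as well. To identify the dominant ones, cross each line to the unmutagenized reporter strain and look for bright heterozygous cross progeny.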